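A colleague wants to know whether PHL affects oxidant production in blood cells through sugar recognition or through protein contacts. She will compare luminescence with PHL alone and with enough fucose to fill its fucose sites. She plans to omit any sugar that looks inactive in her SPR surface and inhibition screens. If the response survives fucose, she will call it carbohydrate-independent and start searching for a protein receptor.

The receptor search would rest on the omitted sugars being non-binders. Galactose looks inactive in both screens, yet binds separate pockets on PHL about as tightly as fucose binds its own. A response that survives fucose could therefore still involve sugar recognition.

She should measure the apparently inactive sugars in solution by isothermal titration calorimetry, with matched buffers, dilution blanks and a fucose positive control. Before pursuing a protein receptor, she should add galactose and any other binder to the cell experiment, well above Kd, both alone and with fucose.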